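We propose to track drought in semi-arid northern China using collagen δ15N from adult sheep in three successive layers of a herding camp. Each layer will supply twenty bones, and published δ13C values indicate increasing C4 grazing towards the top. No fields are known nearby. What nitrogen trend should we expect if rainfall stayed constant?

Reviewer's comment: Do not count on a flat one. Your layers differ in a second quantity that may feed the index, and any such quantity can impersonate the effect sought. In choice experiments, similarly, clinging to a formerly rewarded option gets scored as exploration. Here, growing C4 intake could lift δ15N and be read as drought, or at a farming site as manuring.

Wild C4 herbs in this region can lie about 2.3‰ above coexisting C3 herbs, so 50 percentage points more C4 would add about 1.2‰. The literature is mixed, so please measure the offset within unmanured sites near the camp. Multiply it by each layer's increase in C4 fraction, subtract the product, and interpret only the remaining trend.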